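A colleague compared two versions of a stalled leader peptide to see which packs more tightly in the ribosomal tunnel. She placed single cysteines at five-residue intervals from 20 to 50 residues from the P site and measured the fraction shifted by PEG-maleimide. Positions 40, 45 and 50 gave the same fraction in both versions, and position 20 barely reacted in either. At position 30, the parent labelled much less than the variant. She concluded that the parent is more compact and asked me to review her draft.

Her reading is sound. Raw labelling misleads when constructs level off at different values outside the tunnel, because a low ceiling can then pass for burial. Her three outermost positions show that these constructs share one plateau, so dividing by it would rescale both curves equally and leave their order unchanged. The fractions can be compared directly. Weaker labelling at position 30 means that the parent keeps more residues protected and is therefore more compact. I told her to keep the analysis and the conclusion as written.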